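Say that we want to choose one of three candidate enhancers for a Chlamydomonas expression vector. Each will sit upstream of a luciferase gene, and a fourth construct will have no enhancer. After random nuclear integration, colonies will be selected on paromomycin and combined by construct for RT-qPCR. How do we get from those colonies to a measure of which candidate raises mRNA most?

These colonies are selected only for resistance, so many may not express luciferase.

1. Mostly non-expressing pools can hide mRNA differences, and laboratories differ in their expressing fraction. Therefore measure f = positives/96 for each construct against the parent.
2. If any f is below half, pool every construct's five brightest retested clones. Larger screens reach higher extremes, so screen equally, about 160 each.
3. Each PCR cycle doubles the product. With ΔCq = Cq(reporter) − Cq(GBLP), the fold change is therefore 2^(ΔCq without enhancer − ΔCq with enhancer).

Choose using this ratio among top expressers, reporting f separately.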